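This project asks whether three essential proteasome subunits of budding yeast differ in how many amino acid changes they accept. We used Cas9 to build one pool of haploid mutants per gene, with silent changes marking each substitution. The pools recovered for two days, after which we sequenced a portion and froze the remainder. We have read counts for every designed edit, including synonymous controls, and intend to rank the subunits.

A ranking from the present counts would credit each subunit with defective variants that have yet to disappear. Whichever pool sheds them most slowly would gain most, and close ranks could reverse. Our analysis will therefore use later samples.

**Growth.** We will revive each pool, sample generation zero and propagate three exponential cultures, transferring about 1,000 edited cells per variant. We will sample at 5, 10 and 15 generations, calculated by summing log2(final density/starting density) over passages.

**Endpoint.** At comparable depth per variant, we will plot the fraction of edits below ten reads against generations. All genes will be scored at one point where every curve has flattened. Fifteen generations is a starting guess resting on limited bacterial evidence, so we will continue if any curve still rises.

**Outcome.** Tolerance will be substitutions detected with their silent markers divided by substitutions designed. We will report its decline since recovery, alongside synonymous coverage. Because prolonged growth also removes viable slow growers, steadily declining survivors will be flagged.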